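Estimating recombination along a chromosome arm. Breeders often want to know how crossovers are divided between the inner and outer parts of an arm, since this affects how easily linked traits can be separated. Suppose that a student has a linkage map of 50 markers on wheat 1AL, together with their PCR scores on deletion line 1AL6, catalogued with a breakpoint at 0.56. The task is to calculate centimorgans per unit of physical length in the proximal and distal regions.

The calculation depends on locating the physical boundary correctly on the linkage map. It is tempting to put it just beyond the last marker that amplifies in 1AL6. However, this line retains some distal markers, and PCR detects them even though the chromosome looks shortened. One such marker can push the boundary far outward, crediting distal crossovers to the proximal region.

The student should first score 1AL1 (0.17) and 1AL3 (0.61), including several known distal markers. Losses must be nested, so that a marker absent from a longer arm is absent from every shorter one. Any line that repeatedly breaks this rule is excluded as a boundary. Evidence on 1AL6 is limited, and this comparison tests the stock in hand.

Markers present in both 1AL1 and 1AL3 belong to 0–0.17, those in 1AL3 alone to 0.17–0.61, and those in neither to 0.61–1.00. After checking broad agreement with linkage order, divide each bin's genetic length by its physical share, which is 0.17, 0.44 or 0.39. The 1AL6 scores alone cannot support this estimate.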